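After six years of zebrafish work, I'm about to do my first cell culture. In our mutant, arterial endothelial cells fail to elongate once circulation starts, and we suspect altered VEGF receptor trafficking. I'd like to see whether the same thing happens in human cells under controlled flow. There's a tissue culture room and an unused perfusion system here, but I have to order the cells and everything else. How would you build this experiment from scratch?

I'd knock down your gene with siRNA in primary human endothelial cells and measure elongation after 24 hours of laminar flow, adding trafficking once that works.

1. Identify the perfusion system and order compatible tubing and tissue culture treated channel slides, around 0.4 mm high. Run it without cells to check leaks and flow rate.
2. Buy pooled HUVECs, their recommended growth medium, fibronectin, trypsin with neutralizer, and freezing medium. HUVECs are venous, but forgiving, and they elongate well. Human aortic or umbilical artery cells are the better follow-up for arterial specificity.
3. For flow, order M199 and add 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin. Switch to it four hours before shear. In EBM-2, a common basal medium, HUVECs can elongate despite VEGFR2 knockdown, which could hide your phenotype.
4. Have someone teach you sterile technique. Freeze plenty of early vials, test for mycoplasma, split at about 80% confluence, and work at passages 3 to 6.
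5. Establish alignment with untreated cells. Seed coated slides at roughly 100,000 cells/cm², feed daily, and start when confluent, usually after one or two days. Ramp over an hour or two to 12 to 15 dyn/cm², keeping a static control. Equilibrate medium, slides and tubing in the incubator overnight, because bubbles strip cells.
6. Check that the human ortholog is expressed, and whether paralogs might compensate. Transfect two independent siRNAs and a nontargeting control at about 10 nM with RNAiMAX. Seed the next day, start flow 48 to 72 hours after transfection, and confirm protein loss. VEGFR2 dependence isn't guaranteed, even when shear phosphorylates the receptor, so check that VEGFR2 siRNA impairs elongation in your setup.
7. Fix in 4% paraformaldehyde and stain VE-cadherin, actin and nuclei. Measure aspect ratio and orientation separately at preset positions, across at least three independent runs.
8. For trafficking, start with VEGFR2. Compare surface and total receptor, plus overlap with EEA1, before flow and at about 10, 30 and 60 minutes. Growth medium often contains VEGF, so define its level, and use a VEGF pulse as a positive control.

Allow two to three months. If knockdown cells elongate normally, try arterial cells and CRISPR knockout before concluding that the species differ. If your fish allele isn't a loss of function, express the equivalent variant instead.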